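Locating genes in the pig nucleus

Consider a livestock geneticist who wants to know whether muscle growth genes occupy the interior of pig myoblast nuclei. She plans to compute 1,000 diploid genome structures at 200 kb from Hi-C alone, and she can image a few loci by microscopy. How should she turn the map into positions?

She should resist dismissing all contacts below 1% as noise. In models built from simulated human fibroblast Hi-C, individually rare interchromosomal contacts jointly fix radial placement: a probability cutoff of 0.002 recovers it, while 0.008 does not. Whether this transfers to real pig cells is uncertain, so she should try both. She lowers the interchromosomal cutoff separately, converging at each successive stage, to produce one population at each value with other settings equal. The imaged loci, excluded from fitting, then decide which population she uses to locate her genes.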